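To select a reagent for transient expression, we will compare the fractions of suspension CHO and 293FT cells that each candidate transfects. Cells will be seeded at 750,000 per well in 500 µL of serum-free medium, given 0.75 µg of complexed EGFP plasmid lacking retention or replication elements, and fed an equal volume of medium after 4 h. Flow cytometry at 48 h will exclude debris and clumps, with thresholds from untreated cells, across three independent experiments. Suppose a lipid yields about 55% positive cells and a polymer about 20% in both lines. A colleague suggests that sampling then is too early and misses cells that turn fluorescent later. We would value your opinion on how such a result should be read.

Let's put the competing clocks side by side. Complexes enter cells mostly within hours, and plasmid reaches the nucleus largely during division, which happens roughly daily. EGFP matures in about an hour. By 48 h, we have allowed one or two divisions and ample time to cross the threshold.

Meanwhile, the plasmid is being degraded and diluted. Although 293FT cells contain large T antigen, this plasmid has no origin for it to act on. EGFP lasts roughly a day or more, so early expressers remain visible, and the positive fraction usually plateaus around 24–72 h before falling.

Could the polymer simply release DNA more slowly? It might add a few late positives, but to reach 55% it would have to convert 35 of every 80 negative cells after day two. With plasmid declining and cultures approaching a few million cells per millilitre, that is implausible.

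We would read the result as it stands: the lipid gives detectable expression in nearly three times as many cells in both lines under these conditions. Sampling at 48 h is appropriate, and a later measurement is unlikely to change the ranking. For transfected fraction, we would choose the lipid.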